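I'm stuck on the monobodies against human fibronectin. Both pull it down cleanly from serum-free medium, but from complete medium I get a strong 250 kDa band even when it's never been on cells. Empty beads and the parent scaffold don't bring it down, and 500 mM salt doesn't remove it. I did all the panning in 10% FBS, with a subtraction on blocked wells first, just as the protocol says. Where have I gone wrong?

Your monobodies are almost certainly pulling down bovine fibronectin from the FBS. It runs at the same size and is very similar to the human protein, and your controls point to specific binding.

You followed the protocol, but it doesn't guarantee species selectivity. Blocked wells may present little bovine fibronectin, and the few µg/mL in 10% FBS can fail to outcompete a densely coated target.

To confirm, compare pull-downs from fresh complete medium, the same medium depleted on gelatin-Sepharose, and purified bovine fibronectin. The band should fade with depletion and appear with the purified protein. If it doesn't, identify it by mass spectrometry.

The fix depends on what you need:

- If you just want fibronectin from your cells, keep these monobodies. Wash the cells well and collect for 24 to 48 hours in serum-free medium, or use FBS passed twice over gelatin-Sepharose. Always include a medium-only control.
- If you need human specificity in ordinary serum, first rescreen about 96 clones from earlier rounds against both purified proteins by ELISA.
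- If none discriminates, repan an early pool for two or three rounds. Subtract on immobilised bovine fibronectin, then select on 10 to 20 nM biotinylated human fibronectin with at least a tenfold excess of unlabelled bovine protein.

For samples you've already collected, blot the pull-downs with a validated human-specific fibronectin antibody, bearing in mind that bovine competition may lower recovery.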